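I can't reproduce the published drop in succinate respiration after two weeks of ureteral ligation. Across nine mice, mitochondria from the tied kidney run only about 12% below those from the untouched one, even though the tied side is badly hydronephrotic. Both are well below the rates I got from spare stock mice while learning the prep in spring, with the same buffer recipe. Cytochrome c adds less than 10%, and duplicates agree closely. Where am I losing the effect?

Most likely you are losing it in the comparison, because your reference kidney is low too. The untouched kidney has spent two weeks carrying the extra workload and sharing the systemic effects of injury, and its succinate respiration can fall substantially. A 12% gap may therefore mean that both sides are impaired. Check whether the protocol you are following used shams. Your spring rates can't settle this, since the mice, reagents or calibration may also have changed.

The quickest test is to prepare a healthy mouse of the same strain, age and sex alongside a ligated one. If it matches your spring rates, the untouched kidneys are probably depressed, even if they respire normally on pyruvate and malate. Repeat the comparison with newly ligated mice and time-matched shams, around six to nine of each spread across the same assay days, and express both kidneys against the shams. Until then, report the 12% only as a difference between sides.

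If the healthy mouse is also low, something in the assay may be capping both rates and compressing the difference. Your cytochrome c response and duplicates argue against outer membrane damage and pipetting error, but wouldn't reveal this. Make fresh succinate, ADP and buffer, check the pH, and recalibrate oxygen and temperature. Use 10 mM succinate with about 0.5 µM rotenone, since oxaloacetate otherwise builds up and inhibits complex II, and confirm that ADP is saturating at 1 to 2 mM. If titrated FCCP restores the rate, look at ADP and phosphate first. Also check for BSA carryover into the protein assay, which lowers every rate per milligram.

If the tied side remains close to good shams, isolation is probably selecting the surviving healthy mitochondria. A hydronephrotic kidney can lose much of its capacity and still yield a small pellet that respires well. Record yield, and measure respiration in homogenate per milligram of drained tissue and per unit of citrate synthase. Match the published preparation and denominator, because a large drop per tissue weight can be small per mitochondrial protein.

Any frozen homogenate or tissue from your nine mice is worth assaying for citrate synthase now, as it could reveal that loss without more surgery, though it would miss any loss shared by both sides.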